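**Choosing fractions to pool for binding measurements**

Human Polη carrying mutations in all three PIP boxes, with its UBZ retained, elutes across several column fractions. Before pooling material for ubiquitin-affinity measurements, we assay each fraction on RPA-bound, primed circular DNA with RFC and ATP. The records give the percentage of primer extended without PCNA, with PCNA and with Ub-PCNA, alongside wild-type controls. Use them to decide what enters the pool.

1. Confirm that clamps stimulate wild type, which shows that loading worked.
2. Check each fraction's specific activity without PCNA against a reference, because that lane reports catalysis.
3. Pool normally active fractions that both clamps inhibit. Loaded PCNA probably impedes access to the primer, so expecting unchanged activity would waste good material.
4. Do not demand recovery with Ub-PCNA. Even a healthy UBZ cannot stimulate without a PIP box.
5. Hold back stimulated fractions, which may contain another polymerase.
6. Calibrate the expected drop using verified protein, since existing evidence is qualitative.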